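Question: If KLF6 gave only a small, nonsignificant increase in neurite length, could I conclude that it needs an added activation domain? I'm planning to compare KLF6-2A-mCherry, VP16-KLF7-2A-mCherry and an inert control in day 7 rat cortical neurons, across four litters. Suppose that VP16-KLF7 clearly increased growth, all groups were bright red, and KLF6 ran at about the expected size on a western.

Best answer: Very young neurons can grow fast enough to obscure a benefit, but day 7 is a suitable age. The weak point is treating a shared modification as though it had a shared cost. Two proteins can react quite differently to identical additions, so a positive control validates the assay without validating the construct beside it.

Your VP16-KLF7 result would show that the neurons can respond, and the colour and band would show expression. None would show that the KLF6 was fully active. You'd be crediting VP16 with a difference that could come from the reporter linkage.

In fact, wildtype KLF6 needs no VP16 to lengthen these neurites by roughly 40%. Placing it before 2A-mCherry can abolish most of that increase, while VP16-KLF7 remains effective there. The reason is unresolved, and the size of the penalty is only approximate.

So test KLF6 untagged, with its stop codon, under CMV. Identify transfected cells with a separate EGFP plasmid, using one part for every four of test or EBFP control plasmid and equal DNA totals. Confirm raised KLF6 in the green neurons, trace at least 200 per condition, and draw your conclusion from those culture means.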